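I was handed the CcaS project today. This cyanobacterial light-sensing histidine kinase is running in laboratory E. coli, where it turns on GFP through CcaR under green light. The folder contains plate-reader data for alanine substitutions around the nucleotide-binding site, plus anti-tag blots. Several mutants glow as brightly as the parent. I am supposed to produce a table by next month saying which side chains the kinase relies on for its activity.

What does full brightness actually tell me? Enough CcaR gets phosphorylated, which a badly slowed kinase might still manage. More wells would only confirm that ceiling, and the blots measure abundance. So the bright mutants go first for purification. I'll compare their [γ-32P]ATP autophosphorylation with the parent's under green light, including a control lacking the accepting histidine. I need linear-range slopes of background-subtracted label per protein, each divided by the parent's. Clearly slow variants get marked important despite their GFP. Until then, their rows will read "controls the reporter; kinase contribution undetermined."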